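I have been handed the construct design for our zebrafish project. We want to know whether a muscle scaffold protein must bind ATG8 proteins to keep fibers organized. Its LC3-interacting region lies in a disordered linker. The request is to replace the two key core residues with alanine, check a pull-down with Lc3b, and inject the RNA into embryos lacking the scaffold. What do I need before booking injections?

Suppose the embryos recover. I couldn't call binding dispensable, because two alanines can disrupt Lc3b binding while sparing other paralogs that sustain function. The evidence for this is thin, so I'll check our scaffold directly.

I'll also order a deletion from −1 through +8, counting the aromatic residue as zero, to remove the core and downstream flank. Both mutants go beside wild type in pull-downs with every zebrafish ATG8, just as I'd use all six in humans. Only a stable mutant strongly impaired for every partner gets labeled binding-deficient. Then I'll inject each and see whether rescue follows binding.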